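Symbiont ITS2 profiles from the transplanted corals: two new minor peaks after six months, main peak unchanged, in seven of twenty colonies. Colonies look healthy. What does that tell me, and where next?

Most likely the colonies have kept their dominant symbiont, and seven now carry a detectable background population. That fits with their healthy appearance, but doesn't yet show uptake from the new site or any benefit to the coral.

The explanations worth considering, likeliest first, are:

1. A symbiont already present at low levels has increased, through transplantation, season or sampling a differently lit part of the colony. Finding it in baseline DNA with a more sensitive assay would support this.
2. The peaks are ITS2 variants within the dominant symbiont's genome, now visible because the traces are stronger. Suspect this if both always appear in a fixed ratio to the main peak, although two peaks that track only each other could be one additional symbiont.
3. The corals have picked up local symbionts, either in their tissue or just in surface mucus. Lasting uptake is less common in adults, and absence at baseline wouldn't prove it.

The quickest check is whether those seven simply have the strongest traces. Then amplify baseline and six-month DNA together in duplicate, with equal template, about 28 to 30 cycles and a blank. If the difference between dates disappears, it was technical.

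If it holds, send both time points from all twenty colonies for ITS2 amplicon sequencing and analyse them with SymPortal, which helps separate intragenomic variants from distinct symbionts. On a small budget, clone a few positive samples, screening plenty of clones because the targets are rare. Should a second genus such as Durusdinium turn up, follow it with genus-specific qPCR, since copy number differences make peak heights a poor measure of cell proportions.

Resample at nine and twelve months, ideally spanning the warm season, from the same position on each colony, and rinse the samples in filtered seawater. Include colonies at the source site and native neighbours. The same peaks appearing at the source would suggest season, while a rise confined to transplants would point to the move.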